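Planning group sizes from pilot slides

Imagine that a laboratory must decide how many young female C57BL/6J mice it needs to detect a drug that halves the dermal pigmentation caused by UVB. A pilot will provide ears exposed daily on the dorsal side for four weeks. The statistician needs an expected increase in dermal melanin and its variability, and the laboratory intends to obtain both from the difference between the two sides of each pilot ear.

A calculation from those differences would overstate the effect available to halve, risking too few mice. Repeated UVB in these animals lowers shaded-face dermal melanin below unirradiated levels, and the difference counts that fall as gain.

Give the pilot matched, unirradiated mice, depilated and anaesthetised alike. Score dermis and epidermis separately, compare each face with the same face in controls, and compare two-face totals before assuming any overall increase. Then size the drug study on half the dorsal dermal difference between groups, using the variation among mice in dorsal dermal scores.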